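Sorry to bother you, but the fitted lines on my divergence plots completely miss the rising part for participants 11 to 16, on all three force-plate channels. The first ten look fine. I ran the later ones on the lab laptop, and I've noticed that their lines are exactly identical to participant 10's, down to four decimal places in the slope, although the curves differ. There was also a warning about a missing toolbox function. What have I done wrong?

Almost certainly the fitting step failed on the laptop and your script reused participant 10's slope and intercept. The missing toolbox function is the likely cause, with the old values coming from a loaded workspace or results file, or surviving in the loop. A try/catch block could have turned the error into a warning and let the script carry on. Your recordings should be fine, and it's an easy thing to be caught by.

To confirm it, save a copy of your results, clear the workspace and run participant 11 alone. Assuming this is MATLAB, type "dbstop if caught error" first, so that it pauses at any hidden failure. An undefined function or variable error around the fit points to this explanation. If participant 10's line still appears, look for a load command, a hard-coded filename or an index that is fetching the old fit. Typing "which" followed by the function name from the warning will show whether the laptop can find it.

The quickest fix is to rerun participants 11 to 16 on the original computer. Otherwise, install the toolbox, or add it to the path if it is already there. If the missing function only fits the straight line, you can replace it with polyfit(t(idx), d(idx), 1), where t is time, d is mean log divergence and idx selects your usual fitting window. This needs no toolbox, and the first value it returns is the slope. It will match an ordinary least-squares fit, though not necessarily a robust one.

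Whichever you choose, rerun participant 10 as well to check that you get the original answer, and then confirm that the six new lines differ and follow the rising part of their curves. Replace any exported slopes or statistics that used the bad values.

To stop it recurring, set the fit results to NaN at the start of each participant and channel, and make any catch block rethrow the error.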